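When does more signal not mean more DNA? Hi-C, which captures contacts between DNA segments, overcounts the inactive X chromosome relative to the active one, possibly because its folding yields more internal contacts. Counting only contacts between chromosomes largely removes the excess.

In yeast, volume added before commitment to division seems to report how long a cell waits, yet slow growers add less during an equal wait. Timing the wait at matched birth size avoids this. In each case, the safer measure shuts out an irrelevant contributor.

Exercise

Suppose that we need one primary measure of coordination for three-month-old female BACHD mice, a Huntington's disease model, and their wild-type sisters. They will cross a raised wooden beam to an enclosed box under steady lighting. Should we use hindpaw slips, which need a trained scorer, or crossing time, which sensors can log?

Solution

Time has a possible irrelevant contributor of its own. As folding may add contacts and slow growth subtracts volume, an urge to escape the height may subtract seconds, although that explanation is untested. The sensors could make the mutants appear the better walkers.

Use slips. BACHD mice can cross sooner than controls while slipping more and falling earlier from a rotarod. Keep time as a secondary measure, with starting latency separated and a two-sided test. Because results vary across laboratories, first check both measures on your own beam at this age, and read fast, error-prone crossings as impaired.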